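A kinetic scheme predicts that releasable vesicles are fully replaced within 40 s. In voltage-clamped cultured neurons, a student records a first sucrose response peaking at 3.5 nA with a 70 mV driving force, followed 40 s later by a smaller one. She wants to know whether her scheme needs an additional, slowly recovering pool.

Begin with what the pipette records. Synaptic conductance g lies in series with uncompensated access resistance R. Using magnitudes, with nominal driving force V, the current is I = g(V − IR), so I = gV/(1 + gR).

Complete refilling restores g. If resistance meanwhile rises by ΔR, the peaks obey

I₂/I₁ = (1 + gR₁)/(1 + gR₂) = 1/(1 + I₁ΔR/V).

Sucrose itself can roughly double resistance over this interval, although evidence for that factor is sparse. A rise from 7 to 14 MΩ would give her 0.74 without any slow pool. Charge usually suffers less.

She should therefore measure access resistance about 100 ms before each pulse, dividing a 5 mV hyperpolarizing step by its peak capacitive current. Rearranging the first equation gives the ideal current, gV = I/(1 − IR/V). She can apply this pointwise, subtract the steady state and integrate.

This only tests sensitivity, because it assumes linear conductance, clamped dendrites and constant resistance within each pulse. Her uncorrected ratio measures relative recovery and cannot alone justify another pool.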